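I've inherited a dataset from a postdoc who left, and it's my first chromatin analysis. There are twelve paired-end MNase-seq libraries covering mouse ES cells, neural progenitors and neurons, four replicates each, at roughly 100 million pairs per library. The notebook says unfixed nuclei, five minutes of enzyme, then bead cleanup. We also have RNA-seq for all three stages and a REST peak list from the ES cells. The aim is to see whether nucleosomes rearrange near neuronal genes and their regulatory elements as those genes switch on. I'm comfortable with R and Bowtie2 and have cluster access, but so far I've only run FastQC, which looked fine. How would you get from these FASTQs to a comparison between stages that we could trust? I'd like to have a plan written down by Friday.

First establish whether digestion was comparable between stages, because differences there can masquerade as remodelling. Trim adapters, align to mm10 or mm39 to match your other data, and use Bowtie2 with --very-sensitive -X 1000. Keep proper pairs with MAPQ of at least 30, and remove duplicates and blacklisted regions. Compare insert sizes, GC content and PCA across all twelve libraries.

Next, make depth-normalised midpoint tracks from 130 to 180 bp fragments, subsampling to match length distributions if needed. As a positive control, every library should show clear arrays around oriented CTCF motifs and stably expressed promoters.

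Treat REST and CTCF sites separately. In brief, unfixed digests they can yield central fragments of about 122 to 137 bp, so losing REST could look like losing a nucleosome. Track that class alone and use about 162 to 188 bp for flanking nucleosomes. This varies between protocols, so check the limits by plotting length against distance from the motif in ES cells. Confirm the particle's identity or loss with H3 and stage-matched REST ChIP.

Use the RNA-seq to define induced neuronal genes, with unchanged and silent controls matched for CpG content. Plot each replicate around their start sites and around motif-centred REST peaks, adding public enhancer annotations, since REST covers only some regulatory elements. Measure central depletion, +1 position and spacing per replicate. DANPOS can nominate individual changes, but test occupancy with window counts in edgeR, including batch where possible. Your depth supports groups of sites much better than single nucleosomes.

Trust changes that recur across replicates and exceed those at control genes. If digestion tracks with stage, emphasise positions and spacing, which are more robust than occupancy. For Friday, run five million pairs per library through alignment, so your plan already reflects the insert sizes.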